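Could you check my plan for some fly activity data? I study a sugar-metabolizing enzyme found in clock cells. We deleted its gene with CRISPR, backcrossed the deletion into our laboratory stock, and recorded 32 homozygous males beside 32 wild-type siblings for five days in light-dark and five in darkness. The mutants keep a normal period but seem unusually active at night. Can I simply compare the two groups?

A fly's division of activity between day and night reflects everything that was done to it. When tim-Gal4 drives a transgene, that includes the burden of making extra protein, and even an unrelated protein can shift the balance while period stays normal. Such experiments need comparison lines like UAS-lacZ and UAS-luciferase under the same driver.

Your flies carry a deletion and make no driven protein, so those lines would have nothing to control for. Their wild-type siblings are the right comparison.

For each fly, calculate (D − N)/(D + N), where D and N are mean day and night activity. Compare the genotypes with Welch's t-test, and report the difference with its confidence interval. Treat light-dark and darkness separately, using subjective day and night for the latter. Then look at D and N themselves, because a lower index can mean quieter days as well as busier nights.

If the difference holds, report that the deletion changes the distribution of activity. A second, independent allele would strengthen the link to your gene.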